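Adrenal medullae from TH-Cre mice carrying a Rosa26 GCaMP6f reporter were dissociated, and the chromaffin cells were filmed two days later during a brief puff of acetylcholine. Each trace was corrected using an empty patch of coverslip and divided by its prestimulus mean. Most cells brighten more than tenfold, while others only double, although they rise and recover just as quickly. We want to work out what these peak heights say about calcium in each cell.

Start from the light collected. Subtracting empty coverslip leaves resting indicator fluorescence G plus cellular autofluorescence A, so F0 = G + A. Stimulation multiplies only the indicator's share by R, giving F = RG + A. Dividing yields:

F/F0 = 1 + (R − 1) × G/(G + A).

Expression therefore drops out only when G dwarfs A. GCaMP6f is faint at rest, and TH-Cre can label chromaffin cells unevenly, even through Rosa26. Set R = 14 and A = 12G, and the ratio becomes 2, sevenfold too small. Because the whole excursion is scaled by a constant, time to peak and half-width stay unchanged.

It follows that you should plot peak ratio against background-subtracted F0 at identical settings. If the small responders are barely fluorescent with normal timing, suspect weak expression before reduced calcium entry. Group cells by baseline brightness and report each group separately.

This autofluorescence model is plausible but untested, so estimate A from reporter-negative cells and check expression by GFP and tyrosine hydroxylase staining. For future cultures, consider Sox10-Cre, which tends to label more uniformly.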